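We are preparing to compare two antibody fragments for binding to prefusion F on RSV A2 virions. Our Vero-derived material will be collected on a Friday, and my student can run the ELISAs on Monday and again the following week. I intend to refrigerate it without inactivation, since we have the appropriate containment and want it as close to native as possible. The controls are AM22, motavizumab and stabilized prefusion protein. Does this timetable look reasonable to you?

By Monday, expect almost no prefusion F. It refolds by itself at 4 °C, so both fragments could look inactive while motavizumab still binds.

Move the assay to collection day if you can. Have the material scraped and clarified cold, without sonication, starting around 60 hours after infection. Choose the final timing by immediate sandwich ELISA, with a capture antibody that blocks neither control. For each control antibody, multiply the standard concentration by the sample dilution factor at a matched, linear-range absorbance, then divide the AM22 result by the motavizumab result.

For the later repeat, fix on Friday, because refolding cannot be undone. Bracket 0.05% formaldehyde (not 0.05% formalin) with a series and an untreated control, allowing 12–24 hours at room temperature. Too little lets F decay, and too much ruins binding. The window is roughly 0.016–0.18%, but it is thinly established, so use the middle of your own range with a high ratio and preserved total F. Dialyze into 550 mM salt, freeze at −80 °C, verify inactivation separately and retest an aliquot before each run.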